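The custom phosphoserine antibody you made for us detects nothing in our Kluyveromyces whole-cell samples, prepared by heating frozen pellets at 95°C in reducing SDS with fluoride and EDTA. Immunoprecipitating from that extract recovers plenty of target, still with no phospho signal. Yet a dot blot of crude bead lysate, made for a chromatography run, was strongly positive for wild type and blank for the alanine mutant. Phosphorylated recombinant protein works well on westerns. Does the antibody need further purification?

No, further purification is unlikely to help. The recombinant western shows that the antibody recognises the denatured epitope, and the alanine mutant supports site specificity. Since your immunoprecipitation recovers plenty of target, the phospho epitope is probably missing from the SDS extract. There are three plausible reasons.

1. It is lost during extraction, which is my best bet. Heating yeast in SDS can abolish the signal at some sites despite fluoride and EDTA, and enrichment cannot restore it. Unheated bead lysis can preserve it, though heat itself may not be the cause.
2. The cultures differed. A chromatography batch often differs in density, aeration and harvest handling, so reproduce those conditions.
3. The site became phosphorylated during the bead preparation, through cell stress or kinases active in the lysate. You would then need to find the right stimulus to see it in quenched cells.

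First, run about 50 µg of the positive bead lysate and its mutant control on a western, each in SDS loading buffer, both unheated and heated at 95°C for five minutes. A correctly sized band confirms that the dot signal is your target. If heating removes it, omit heating thereafter.

Then split one culture between your current method and unheated bead lysis, probing for phospho and total protein. Use cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors, or 8 M urea. Beat for three one-minute rounds, cooling between. To test the third possibility, include this TCA preparation:

1. Add cold TCA directly to about 5 OD units of culture, to 10 to 20%, and leave on ice for ten minutes.
2. Pellet, bead beat in 200 µl of 20% TCA, and collect the precipitate.
3. Wash with cold acetone, dry briefly and dissolve in 100 µl of SDS buffer, adding Tris base if it turns yellow.
4. Warm at 65°C for ten minutes only if the signal tolerates heating, then clear and load.

Signal in both the TCA and bead samples points to extraction loss, and signal in all three to a culture difference. Signal in the bead sample alone suggests phosphorylation during handling, or loss in the TCA preparation too.

If none gives a band, immunoprecipitate from the positive bead lysate, elute without heating and blot it with and without lambda phosphatase, which also tests phosphate dependence. Your existing pellets may still be usable if broken with beads directly in cold lysis buffer.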